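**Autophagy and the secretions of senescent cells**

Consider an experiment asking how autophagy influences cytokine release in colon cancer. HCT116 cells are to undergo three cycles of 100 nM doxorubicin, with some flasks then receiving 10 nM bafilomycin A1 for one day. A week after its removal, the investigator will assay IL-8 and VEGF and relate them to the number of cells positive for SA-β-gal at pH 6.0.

Normalize secretion to total cell number. The pulse leaves hardly any blue cells a week later, while enlarged, polyploid cells persist and both cytokines rise per cell. Dividing by blue cells would therefore grossly inflate the result.

To learn which cells remain, compare pulsed and unpulsed flasks at washout and day seven for staining, counts, size, EdU labeling and DNA content. Confirm that unpulsed senescent cells secrete more than untreated cells. Measure LDH as well, because bafilomycin increases death, and cytokines that rise together with LDH may reflect injury. Late regrowth of small cells can also lift average secretion.

Why does the color disappear? The cause is unresolved. Bafilomycin may do lasting damage to lysosomal β-galactosidase activity, or it may partly release cells from senescence while leaving them large and polyploid. Neither possibility makes a colorless flask proof of clearance.

If large, EdU-negative cells persist and stain only in unpulsed flasks, remove SA-β-gal from the required criteria and report secretion per counted cell alongside the arrest and LDH measurements.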